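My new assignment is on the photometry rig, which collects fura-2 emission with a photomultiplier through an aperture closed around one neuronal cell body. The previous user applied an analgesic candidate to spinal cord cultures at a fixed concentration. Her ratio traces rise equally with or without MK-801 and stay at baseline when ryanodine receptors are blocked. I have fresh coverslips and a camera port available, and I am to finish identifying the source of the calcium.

I should record from neurites and the whole field, vary the concentration, and measure influx directly before naming a source. The aperture admits light from the store-rich soma and excludes the dendrites, where NMDA receptors concentrate. Substantial entry could therefore accompany both of her inhibitor results.

1. I will run vehicle and several candidate concentrations unblocked, with MK-801, with store blockers, and with both. A somatic effect of MK-801 might appear only toward the top of the range. My starting points are 0.5 µM MK-801, checked against glutamate, and 200 µM ryanodine plus 2.5 µM bastadin 12, as ryanodine may be insufficient alone.

2. I will fit the camera, because simply widening the aperture lets bright somata dominate. After focusing on processes, I will derive soma, neurite, and total-cell masks from resting images by fixed criteria. All three must register an NMDA challenge.

3. For each mask, I will calculate (F − F₀)/F₀ around one and five minutes. Here F is the ratio of background-subtracted 340 and 380 nm signals, and F₀ is its resting value. The later reading may show block better.

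4. Parallel cultures will get the same treatments with ⁴⁵Ca for ten minutes. I will rinse them in ice-cold calcium-free buffer containing 2 mm EGTA, meaning 2 millimolar, then lyse and count. This matters most, because it detects entry wherever it happens.

5. Since store blockers can raise basal uptake and MK-801 can lower it, fractional block will be 1 − (candidate with blocker − blocker alone)/(candidate − vehicle). I will not pool ratios and counts into source percentages.

Extra uptake that MK-801 removes would implicate NMDA receptors, directly or indirectly. Its persistence with stores blocked would suggest that it needs no release. Evidence for the neurite location is thin, so the camera tests that idea without replacing uptake. Her traces currently establish only a store-dependent somatic response.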